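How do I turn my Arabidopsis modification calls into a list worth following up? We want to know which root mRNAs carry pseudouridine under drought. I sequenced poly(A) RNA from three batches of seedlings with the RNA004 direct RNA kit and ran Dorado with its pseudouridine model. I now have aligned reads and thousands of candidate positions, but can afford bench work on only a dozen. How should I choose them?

Rank them by Dorado occupancy corrected for background. Older protocols demand U-to-C miscalls as confirmation, but that signature belongs to RNA002. RNA004 basecalling largely removes it, so even a 10% mismatch cutoff can discard a fully modified site.

1. Remove genomic variants in your accession. Require at least 20 valid reads, meaning reads that match the reference and are classified as modified or canonical. Never add C calls to the modified count, since they may come from variants or mismapping.
2. Take the reference 9-mer centred on each candidate, because the pore model spans nine bases.
3. Sequence unmodified in vitro transcribed RNA with the same model and thresholds, and find each 9-mer's false-positive rate. Until you have this, your calls are provisional.
4. Calculate adjusted occupancy = modified reads / valid reads − that rate. Keep sites reaching 20% and rank them, with no penalty for low mismatch. Calls explained by background are likely artefacts.
5. Flag sites as uncertain if coverage is low, the sequence has low complexity, or another putative modification lies within five bases. Test sites with high mismatch but little Dorado signal separately.
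6. Assign high confidence only to passing sites with independent support, such as chemical mapping of the same root cells. Check your three batches, but remember that errors can repeat too. Absence from a chemical map does not prove an artefact.
7. Use your control's rate to calculate the binomial probability of passing by chance, and multiply by the number of positions screened. This estimates chance hits but ignores systematic errors.

The synthetic evidence covers only a few fully modified contexts, leaving accuracy at partial occupancy unsettled. Other labs report mixed results, so this may not hold everywhere. Check your dozen with matched modified and unmodified oligonucleotides, recalibrate whenever the model changes, and do not use this procedure on RNA002 data.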